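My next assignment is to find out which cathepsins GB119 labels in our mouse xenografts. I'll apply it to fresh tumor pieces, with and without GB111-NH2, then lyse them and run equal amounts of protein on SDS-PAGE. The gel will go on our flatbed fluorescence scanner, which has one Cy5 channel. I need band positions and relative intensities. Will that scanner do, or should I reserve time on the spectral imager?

What matters is whether unreacted probe will be sitting where I measure. It would be if I were imaging the unwashed pieces. GB119 activated on mouse tumor emits a spectrum displaced from that of intact probe in a tube or on skin, although that is a one-off, qualitative observation with no settled explanation. For such images I'd record separate intact and activated references, quantify the activated component against an inhibitor control, and drop the extra component if it hardly mattered.

But I'm reading a gel. Reacted probe is covalently attached to the cathepsins and travels with them, while the small free probe runs well ahead. The bands contain no intact probe for me to unmix.

So I'll scan below saturation, subtract local background from each band and check loading with a total protein stain. Bands that fade in the inhibitor lane will count as dependent on cathepsin activity, and their sizes will suggest identities that I can confirm with antibodies. I'll use the flatbed's Cy5 channel.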